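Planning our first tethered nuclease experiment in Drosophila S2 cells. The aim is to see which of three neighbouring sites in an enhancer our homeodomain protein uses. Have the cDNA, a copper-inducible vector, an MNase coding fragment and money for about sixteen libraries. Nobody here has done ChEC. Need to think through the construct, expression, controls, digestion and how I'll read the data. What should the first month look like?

Spend the month validating the construct and digestion before sequencing. In weeks one and two, fuse MNase to an end predicted to be free and within reach of DNA. Use the yeast default linker of about 33 residues, including triple FLAG, as a starting point. Shortening it may not sharpen cuts and can leave MNase unable to reach DNA. Also make nuclear free MNase and a DNA-binding mutant.

In week three, transfect and titrate copper from 0 to 100 µM, aiming for near-endogenous expression. Promoter leak may suffice.

In week four, permeabilise with digitonin, add 2 mM calcium and stop with EGTA between 30 seconds and 10 minutes, including a no-calcium sample. Choose two early times by qPCR across the enhancer.

Budget twelve libraries for three constructs at both times in duplicate, keeping four spare. Retain short fragments and compare fragment ends around each motif against controls. One site can give several peaks, so learn its pattern from isolated motifs first. Sites within roughly 50 bp may blur together, so confirm by mutating each in a reporter.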